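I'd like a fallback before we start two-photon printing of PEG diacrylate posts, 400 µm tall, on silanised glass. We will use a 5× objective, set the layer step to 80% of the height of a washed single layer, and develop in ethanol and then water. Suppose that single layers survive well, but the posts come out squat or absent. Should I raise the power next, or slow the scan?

Before either, question the step. You would be using the size of a lone element to decide how far apart elements can sit and still bond. A long focal spot probably cures its centre much more firmly than its tips, so an element can survive washing at full size and yet make a poor joint.

In your posts, each joint would consist of the outer fifth of two layers. Blaming the dose could cost you days, and lead you to reject a printable gel. In methacrylated lactide-caprolactone under a 4× objective, single layers overstate the workable step about fivefold. Extra power adds height there without restoring integrity, and slower scanning leaves the limit where it is. That evidence covers only one resin and objective, so for your gel it is a suspicion.

To settle it, choose an exposure that single layers survive and print 400 µm blocks over a range of steps, going below a tenth of your estimate. If that is 100 µm, cover about 5 to 80 µm. Use your real glass treatment, line spacing and washes, then view the blocks from the side. If the step is at fault, the tighter stacks should stand, although the tightest may grow too tall. Keep the widest step that reliably gives the right shape and height, then raise the scan speed as far as developed blocks allow.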